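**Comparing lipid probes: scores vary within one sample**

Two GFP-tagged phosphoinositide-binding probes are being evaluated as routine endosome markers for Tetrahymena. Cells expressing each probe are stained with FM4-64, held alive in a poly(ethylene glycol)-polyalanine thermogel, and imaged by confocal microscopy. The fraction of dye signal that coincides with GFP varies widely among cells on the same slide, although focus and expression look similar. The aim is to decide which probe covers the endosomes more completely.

Scatter like this can arise when some mounted cells develop apparent multivesicular phagosomes, which take up FM4-64. Such cells grow more frequent as a slide ages. Polyethylene oxide is particularly associated with them, but thermogel mounts also need checking. Bodies that hold half the dye and no probe should halve a cell's score, whereas bodies that bind the probe could flatter it. These effects are predicted, as the artifact has only been described qualitatively.

**Remedy**

1. Turn off the GFP display and focus through each cell in the dye channel. Look for phagosome-sized bodies enclosing smaller vesicles, as distinct from ordinary food vacuoles or posterior endosome clusters.
2. Capture and score only cells with few or none, using one preset limit for both probes. Discard affected cells whole, because their other trafficking may be altered.
3. Replace slides before affected cells become common, and log rejections and slide age.

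**Verification**

Plot scores and rejection rates against slide age. Report bodies that appear immediately with only one probe, since that probe may itself disturb the cells.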